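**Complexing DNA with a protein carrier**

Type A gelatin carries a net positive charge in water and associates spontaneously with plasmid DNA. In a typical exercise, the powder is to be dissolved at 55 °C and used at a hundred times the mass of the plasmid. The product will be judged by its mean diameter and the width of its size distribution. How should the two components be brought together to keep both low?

Cool the dissolved gelatin to about 37 °C before introducing any DNA. Although fully melted chains might seem the best partners for a plasmid, a 100:1 aqueous mixture made at 55 °C yields particles over twice the size of those made at 37 °C or room temperature, and they are much more heterogeneous. Further heating belongs after assembly, when heating–cooling cycles serve to stabilize the particles. For the assembly itself, equilibrate both solutions at 37 °C, combine equal volumes, and vortex at maximum speed for one minute.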